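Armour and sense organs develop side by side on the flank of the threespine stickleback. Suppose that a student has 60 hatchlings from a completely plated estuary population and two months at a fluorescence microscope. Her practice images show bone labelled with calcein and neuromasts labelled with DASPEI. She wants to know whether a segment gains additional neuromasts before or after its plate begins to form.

Her most important decision is to give no fish DASPEI twice. Double staining everyone weekly seems efficient, but repeated DASPEI reportedly labels neuromasts unreliably. New organs would seem late, and failed labelling would mimic the normal disappearance of each plate's original neuromast from view.

She should house twelve fish individually and follow their plates with calcein alone, using 0.2% for 10 minutes weekly, followed by two washes and imaging under light anaesthesia. The remainder supply six new fish a week. These receive calcein, then 0.025% DASPEI for 15 minutes a day or two later, and are rinsed, imaged and retired.

She then orders the sampled fish by plate count, since size at plate onset varies, and tabulates each segment's plate status against its neuromast pattern. If off-midline neuromasts occur almost exclusively on plated segments, while some new plates lack them, plates probably come first. This does not establish cause.

The staining problem is unquantified, and laboratories' experiences differ. Test it locally by comparing restained fish with stage-matched, first-time siblings throughout the intended schedule.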